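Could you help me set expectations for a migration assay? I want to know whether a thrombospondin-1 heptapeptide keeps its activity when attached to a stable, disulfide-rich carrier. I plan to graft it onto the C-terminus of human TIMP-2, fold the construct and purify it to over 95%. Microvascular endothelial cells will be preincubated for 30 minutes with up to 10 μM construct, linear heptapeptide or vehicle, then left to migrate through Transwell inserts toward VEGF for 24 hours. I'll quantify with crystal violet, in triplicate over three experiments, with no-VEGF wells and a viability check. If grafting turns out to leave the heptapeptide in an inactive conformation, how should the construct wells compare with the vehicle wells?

I'll follow the construct from the tube to the stain. After folding and purification, I have mostly intact TIMP-2 with a short tail. An inactive conformation silences those seven residues, but the roughly 22 kDa carrier comes through unchanged, and 95% purity does nothing to remove its activity. Its metalloproteinase-inhibiting site is at the N-terminus, so a C-terminal graft should leave that working.

Where does it go during preincubation? Some binds metalloproteinases, including MT1-MMP on the cell surface. Some binds α3β1 integrin, through which TIMP-2 dampens VEGF receptor signalling independently of protease inhibition. Both can slow endothelial migration. Could there be too little carrier to matter? TIMP-2 acts at roughly nanomolar to hundreds of nanomolar concentrations, so 10 μM is well above that range. Even losing 90% to plastic, degradation or dilution into the lower chamber would leave 1 μM. Washing after preincubation would weaken the effect, but I'm assuming the construct goes into the insert with the cells.

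Next, the cells either cross, stay on top and get wiped away, or detach. Crystal violet reports only those on the underside, whichever part of the construct held the others back. Over 24 hours, TIMP-2 could also trim VEGF-driven proliferation, probably a smaller effect in the same direction. The viability check could look normal throughout, and neither the no-VEGF wells nor the linear peptide would expose the carrier's contribution.

So even with an inactive heptapeptide, I expect the construct wells to show fewer migrated cells than vehicle, moving toward the no-VEGF baseline at higher doses. That could easily be mistaken for a successful graft. I'd add identically prepared TIMP-2 alone and a scrambled-peptide fusion at matched molar concentrations, titrating down to low nanomolar levels where the carrier's effect is not saturated. Only inhibition beyond those controls can be credited to the heptapeptide.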